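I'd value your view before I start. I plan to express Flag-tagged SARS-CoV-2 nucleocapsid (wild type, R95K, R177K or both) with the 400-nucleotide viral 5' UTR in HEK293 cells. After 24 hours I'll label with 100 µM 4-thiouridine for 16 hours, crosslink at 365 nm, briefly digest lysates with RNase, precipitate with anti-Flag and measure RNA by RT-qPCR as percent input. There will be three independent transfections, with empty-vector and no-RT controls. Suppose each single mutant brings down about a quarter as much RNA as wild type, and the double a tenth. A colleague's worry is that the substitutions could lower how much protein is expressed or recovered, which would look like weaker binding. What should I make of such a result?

Let's write the signal as protein recovered multiplied by RNA captured per protein. Percent input corrects for how much UTR each culture made, but it doesn't correct for protein, so your colleague's concern is a fair one.

Now we size it. To explain everything, each single mutant would have to be recovered at about a quarter of the wild-type level, and the double at a tenth. We are making conservative, charge-preserving changes at exposed positions in or beside the RNA-binding domain, with the same promoter and the same Flag epitope. Modest differences are plausible, but two separate fourfold losses are unlikely. Even with 30% less protein, a single mutant would still capture only about 36% as much RNA per molecule. A Flag blot of input and eluate lets us confirm this and adjust the numbers.

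Next we ask whether we have changed crosslinking without changing binding. Capture by 4-thiouridine depends on local geometry and favours aromatic residues, which we have left in place. A shifted contact could alter the size of the effect, but arginine's guanidinium group makes RNA contacts that lysine reproduces poorly, so weaker association is the simpler explanation. We should also check that wild type sits well above empty vector, since the double mutant's value will be most sensitive to background.

We would read this result as showing that both R95 and R177 contribute substantially to nucleocapsid's association with the 5' UTR in cells, with a greater defect when both are changed. Protein abundance is unlikely to account for it. The ratios describe RNA recovery, so we shouldn't quote them as changes in affinity.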